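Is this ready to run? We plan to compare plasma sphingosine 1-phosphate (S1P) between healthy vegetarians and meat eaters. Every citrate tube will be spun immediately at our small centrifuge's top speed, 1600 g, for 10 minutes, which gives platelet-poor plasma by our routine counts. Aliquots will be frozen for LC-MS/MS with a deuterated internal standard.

"Top speed" made me pause, since turning a step all the way up can overshoot its best performance. In yeast, making too much of a receptor that directs a protein's destruction can actually leave more of that protein. For S1P, overshooting means a slight rise after 2000 g or more for 20 minutes, possibly from squeezed red cells. Labs report differing outcomes, so check paired samples if you ever adopt such a spin.

Your maximum, though, falls within the moderate range of 1000–2000 g for 10 minutes. That range works provided platelets are removed, which your counts already establish. Go ahead, with the same setting for both groups.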